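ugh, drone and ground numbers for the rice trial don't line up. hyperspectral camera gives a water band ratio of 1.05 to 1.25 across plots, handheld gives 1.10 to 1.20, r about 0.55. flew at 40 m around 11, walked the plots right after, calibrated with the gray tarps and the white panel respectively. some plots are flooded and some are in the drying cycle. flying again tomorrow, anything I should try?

My best bet is the camera's 970 nm band. Silicon sensors have little sensitivity there, and the nearby water vapor absorption cuts the signal further. Your averages look similar, so I'd look for what adds scatter, in this order:

1. Noise or calibration is distorting the ratio. Warm up the camera, take fresh darks, and expose as high as you can without saturating the canopy or tarps. Average 10 to 15 nm around each band for both instruments. Keep the tarps dry and use their measured spectra, since nominal values may be off at 970 nm.

2. The instruments see different amounts of floodwater. Water between rows changes the ratio, and a whole plot average may include more than a handheld aimed at plants. Take five or more readings per plot, straight down from about 1 m above the canopy, and extract those same footprints from the image.

3. Sun glint is contaminating the flooded plots. Fly earlier, with the sun about 35 to 45 degrees high, run lines toward and away from it, and mask bright specks.

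4. The light changed between measurements. Image the tarps at the start and end, take a white reference every five to ten minutes, and have someone walk the plots during the flight if possible.

Tonight, plot drone minus handheld against flooding status, position across the swath and time. Errors mainly in flooded plots suggest background or glint, a swath pattern suggests viewing angle or the sensor, and a time trend suggests light or drift. Then view the ratio over a tarp, where speckle or stripes implicate the camera.

Tomorrow, scan the tarps with the handheld and measure ten plots twice with each instrument. With a range of only 0.10, handheld scatter alone could be lowering your correlation. If the camera can't repeat its own ratios, use the handheld for water status and the drone for canopy cover. If the scatter clears but the scales still differ, use simultaneous readings of wet and dry plots to convert one to the other, since tarps and panels may not cancel instrument differences at 970 nm.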